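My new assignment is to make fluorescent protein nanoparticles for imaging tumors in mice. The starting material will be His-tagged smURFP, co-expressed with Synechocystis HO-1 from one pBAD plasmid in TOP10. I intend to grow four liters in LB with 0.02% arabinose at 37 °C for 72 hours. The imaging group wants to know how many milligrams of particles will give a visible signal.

That dose depends on how many chains carry biliverdin, and I cannot assume HO-1 takes care of it. My planned induction can leave only about a fifth loaded, so I could be building particles mostly from dark protein. Using 0.002% arabinose can bring that to around nine in ten.

I will first purify small cultures at both concentrations and compare A642/A280, which tracks loading, along with yield, which I expect to fall. Since I want nearly every site filled, I will then shake 40 µM weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C, and remove free pigment on nickel resin.

Is this certain to work? No. It can give nearly saturated protein in this expression system, but the figures lack replication, and the yield penalty is unknown. Intact-protein LC-MS will tell me my actual loaded fraction.

If the ratio rises at a yield I can afford, I will grow the four liters at 0.002% and work out the dose using particles made from the topped-up protein.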